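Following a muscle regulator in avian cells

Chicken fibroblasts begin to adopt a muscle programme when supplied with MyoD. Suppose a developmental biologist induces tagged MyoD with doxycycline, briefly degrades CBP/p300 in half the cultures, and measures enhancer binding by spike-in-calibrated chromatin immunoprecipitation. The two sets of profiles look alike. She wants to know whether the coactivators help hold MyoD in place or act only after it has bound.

Similar profiles cannot settle this, because peak height reflects both how much MyoD is present and how well it binds. Coactivator removal can quickly increase transgene expression, letting quantity make up for poorer binding. Spike-in calibration does not separate these contributions. Since evidence for the increase is narrow, she should first immunoblot nuclear MyoD under her exact treatment conditions. If amounts differ, she should adjust doxycycline in the degrader cultures until they equal the controls, then immunoprecipitate again. Only signal that survives this matching, with depletion verified, argues for independence during treatment.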